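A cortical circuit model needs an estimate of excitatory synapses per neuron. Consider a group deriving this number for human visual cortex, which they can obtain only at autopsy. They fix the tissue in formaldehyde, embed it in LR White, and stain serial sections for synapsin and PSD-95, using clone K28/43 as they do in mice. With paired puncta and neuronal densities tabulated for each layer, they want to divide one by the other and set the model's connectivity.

The numerator must be measured again. In resin-embedded autopsy cortex, K28/43 can lose nearly all specific labeling, leaving the model drastically underconnected. Titrate its sibling clones K28/77, K28/74 and K28/37 on these very blocks, including several donors. Choose one whose puncta span consecutive sections and adjoin synapsin, recount, and confirm with a second clone before dividing. Repeat this screening whenever tissue history or processing changes. The evidence is limited and qualitative, so no correction factor can rescue the old counts, and even working clones may undercount.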